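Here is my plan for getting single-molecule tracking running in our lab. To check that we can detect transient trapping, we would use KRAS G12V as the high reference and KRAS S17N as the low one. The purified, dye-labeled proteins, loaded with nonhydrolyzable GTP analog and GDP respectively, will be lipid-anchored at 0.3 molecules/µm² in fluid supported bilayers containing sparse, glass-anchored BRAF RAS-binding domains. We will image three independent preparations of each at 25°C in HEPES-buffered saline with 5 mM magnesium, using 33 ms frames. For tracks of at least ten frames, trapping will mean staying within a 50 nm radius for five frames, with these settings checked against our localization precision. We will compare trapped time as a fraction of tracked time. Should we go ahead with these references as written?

We need these references to differ in binding under our conditions, so let's ask what could erase that difference. In cells, the mutations alone wouldn't guarantee high and low trapping, because nucleotide state, exchange factors and the cytoskeleton all contribute. S17N, for instance, could stall by holding on to an exchange factor, though labs' results on that are mixed. But we're loading the nucleotides ourselves and supplying just one partner, which strongly prefers GTP-state RAS.

Could the loading fail to hold? The analog resists hydrolysis, and 5 mM magnesium favors retention. S17N binds nucleotide less tightly, but we're giving it no GTP to pick up, and losing GDP wouldn't make it a good BRAF binder.

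Could free diffusion pass for trapping? Five frames span four intervals, so 4 × 0.033 = 0.132 seconds. Assuming a typical fluid-bilayer diffusion coefficient of 1 µm²/s, we get a root-mean-square displacement of √(4 × 1 × 0.132) ≈ 0.73 µm, far beyond our 50 nm radius. Conversely, a molecule bound to a glass-anchored domain really should stop, and we're checking that radius against localization precision. Our low density also keeps mistaken links between tracks uncommon.

We will miss encounters shorter than five frames. Still, RAS–RAF binding typically lasts on the order of tenths of a second at room temperature, so we should catch a useful share, and we don't need every event to demonstrate detection. Bleaching shortens tracks too, but dividing by tracked time largely handles that for this comparison.

What about sticking at bilayer defects? That should affect both proteins similarly, so the low reference already reports that background, and three independent preparations guard against one bad bilayer.

So yes, we should go ahead as written. We can expect G12V to show a clearly higher trapped fraction than S17N. We can be quite confident of that ordering, though the size of the gap will depend on how many binding domains are accessible.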